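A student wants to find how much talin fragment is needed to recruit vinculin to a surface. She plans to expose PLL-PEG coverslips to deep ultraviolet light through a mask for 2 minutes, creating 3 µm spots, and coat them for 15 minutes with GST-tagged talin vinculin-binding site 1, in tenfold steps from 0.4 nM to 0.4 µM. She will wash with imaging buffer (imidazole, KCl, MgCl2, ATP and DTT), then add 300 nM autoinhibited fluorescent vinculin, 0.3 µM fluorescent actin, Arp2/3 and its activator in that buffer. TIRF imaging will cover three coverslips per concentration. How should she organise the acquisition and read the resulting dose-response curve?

Let's imagine she gets clean spots, dark surroundings and agreement between coverslips, yet concludes wrongly that 0.4 nM talin is enough. Which step would those checks miss? Deep ultraviolet destroys the PEG and leaves a surface that adsorbs proteins generally, which is how the talin attaches. Dark surroundings only tell us that the intact PEG works.

Now we follow the uncovered area. Fifteen minutes at the lowest concentrations will probably leave much of each spot bare, and she has no blocking step or carrier protein in her buffer. She then adds 300 nM vinculin, 750 times her lowest talin concentration and close to her highest. If talin can coat the spots at that concentration, we should expect vinculin to do so too. Autoinhibition won't prevent adsorption, and adsorbed actin or Arp2/3 activator could also build local networks.

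This background is largest where talin is scarcest, so we can't subtract one constant blank. It could easily rival the specific signal, making the curve flat, raised at the low end or even inverted.

As planned, then, the curve won't give a talin threshold. We should block after coating with BSA or casein, keep carrier in the reaction, and ideally hold total coating protein constant with GST. GST-only and uncoated, blocked spots must show little vinculin before we trust the series. We can then image at fixed TIRF settings and matched times, measuring spot-minus-surround vinculin per coverslip, including samples without actin. Plotting this against labelled talin measured on the spots will show how much bound fragment recruitment needs.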